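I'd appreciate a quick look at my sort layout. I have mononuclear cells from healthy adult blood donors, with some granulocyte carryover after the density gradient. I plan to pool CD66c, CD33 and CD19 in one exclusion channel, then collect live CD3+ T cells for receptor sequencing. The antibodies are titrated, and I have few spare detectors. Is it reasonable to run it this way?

Yes, keep the pooled channel. Excluding CD66c and CD33 becomes risky when the targets are fetal liver CD34+ cells, which express both broadly, so stem cells could be thrown away. You are collecting mature T cells from adult blood, where these markers separate myeloid cells well. Block Fc receptors, stain, and compensate as usual. Gate live singlets with lymphocyte scatter, collect the CD3+ cells that are negative in the exclusion channel, and rerun a little of the product to confirm purity. You don't need extra detectors.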